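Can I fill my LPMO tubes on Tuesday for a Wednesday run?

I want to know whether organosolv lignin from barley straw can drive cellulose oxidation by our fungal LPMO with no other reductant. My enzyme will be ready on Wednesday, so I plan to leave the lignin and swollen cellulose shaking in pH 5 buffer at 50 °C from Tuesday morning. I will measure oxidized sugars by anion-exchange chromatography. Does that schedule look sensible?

Best answer: Weigh the lignin on Tuesday, but leave it dry. On Wednesday, combine lignin, cellulose, buffer and enzyme in one sitting. If the enzyme is late, postpone everything.

Small dissolved phenolics seem to ferry electrons from lignin to the enzyme, so a head start sounds helpful. Yet a warm day with cellulose can lower the oxidized sugar yield even when you remove nothing, for reasons still unknown. You could end up dismissing a useful donor. Skip any rinsing too, since soaked, washed lignin supports only traces of activity.

Try 10 mg/mL lignin, 2% w/v swollen cellulose and 25 mg enzyme per gram of cellulose, shaken for 24 hours under your conditions. Include no-enzyme and no-donor blanks and a 1 mM ascorbate reference, which should give more product.

The evidence on timing is thin and labs disagree, so check your own materials. Run replicate held and fresh tubes for equal times after enzyme addition, then divide the held blank-corrected oxidized peak area by the fresh one. Adopt the Tuesday setup only if that ratio is near or above one.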